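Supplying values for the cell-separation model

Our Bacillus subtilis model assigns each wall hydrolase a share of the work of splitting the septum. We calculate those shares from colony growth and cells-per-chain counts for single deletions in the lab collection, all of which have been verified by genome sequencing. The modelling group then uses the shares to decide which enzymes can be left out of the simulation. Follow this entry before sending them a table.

1. Use independent isolates frozen at construction, remaking them if necessary. A handful of passages can hide much of a defect without detectable mutations, making an important enzyme look dispensable.
2. Measure growth and full chain-length distributions immediately, because the longest chains may disappear.
3. Carry isolates and parent through five passages, or the collection strain's number if larger, then compare early and late stocks together. Such adaptation is documented only narrowly, so each deletion needs checking.
4. Where they differ, calculate shares from the earliest values, which best reflect the deletion. Send both sets with passage counts.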